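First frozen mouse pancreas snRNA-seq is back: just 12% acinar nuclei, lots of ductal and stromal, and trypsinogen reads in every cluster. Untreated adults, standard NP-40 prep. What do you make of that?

Most likely your acinar nuclei broke or lost their RNA during the prep. They should be the majority, and their spilled transcripts would explain trypsinogen everywhere.

- First check whether filtering removed them, since acinar nuclei express relatively few genes. Look among rejected barcodes for acinar profiles with high intronic fractions, which distinguish nuclei from ambient RNA.
- If they're absent, suspect acinar RNases and proteases. Homogenize a small, still-frozen piece in ice-cold citric acid buffer (25 mM, with 0.25 M sucrose), then wash twice and resuspend with 1 U/µL RNase inhibitor.
- If DAPI shows ruptured nuclei, use less detergent and fewer strokes. Thawing alone can free nuclei from fragile digestive tissue, exposing them to detergent damage. Pancreas may differ, so compare a piece thawed and briefly minced in cold buffer without NP-40.
- If fresh extracts of the frozen tissue contain degraded RNA, recollect and freeze immediately.

CellBender or SoupX can make this dataset usable for the other cell types, but don't trust the proportions.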